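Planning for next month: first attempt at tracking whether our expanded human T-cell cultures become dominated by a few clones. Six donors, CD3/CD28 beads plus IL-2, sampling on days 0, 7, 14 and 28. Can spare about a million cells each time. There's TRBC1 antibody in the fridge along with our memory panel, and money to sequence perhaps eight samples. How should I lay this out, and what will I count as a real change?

Run TRBC1 with your memory panel at every timepoint, and spend the sequencing on paired day 0 and day 28 bulk TCR beta from four donors, including one that looks stable. TRBC1 only reveals large clones, and clones on opposite sides can cancel out.

- Stain about 300,000 debeaded cells, including viability, CD3, CD4 and CD8, and read TRBC1 within each subset.
- Freeze the rest as pellets, choose donors afterwards, and sequence equal DNA inputs together.
- Flag a sustained TRBC1 shift of 10 to 15 percentage points from baseline. With clean separation, below 15% or above 85% positive strongly suggests dominance.
- Record any TRBC1-dim subset separately as indeterminate, since it can be a staining artefact. Check it with TRBC2 in the same tube, or by sequencing, before calling it a clone.
- Define sequencing dominance beforehand, perhaps the top ten clones at least doubling their share and exceeding 25%.

If possible, grow duplicate cultures, since the same clone winning twice argues against drift.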